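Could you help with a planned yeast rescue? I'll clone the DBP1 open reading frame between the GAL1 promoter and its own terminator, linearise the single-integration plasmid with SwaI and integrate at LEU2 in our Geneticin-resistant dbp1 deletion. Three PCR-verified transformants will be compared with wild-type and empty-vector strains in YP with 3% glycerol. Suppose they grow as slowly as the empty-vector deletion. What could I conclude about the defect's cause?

You could conclude almost nothing about the cause, because the added DBP1 would be essentially switched off. The GAL1 promoter needs galactose for induction. Glycerol relieves glucose repression, but Gal80 still blocks Gal4, so your transformants should grow like the empty-vector strain whether or not loss of Dbp1 causes the defect.

You might wonder whether moving the gene to LEU2 weakens its expression. That site routinely supports good expression of single-copy constructs, and any position effect would be small beside the difference between an induced and an uninduced GAL1 promoter. Three PCR-verified transformants establish that integration worked, but all three share the same lack of induction.

I would rebuild the construct with DBP1's own promoter, or use a moderate constitutive promoter that is active on glycerol. You could also keep the present construct and introduce an oestradiol-responsive Gal4 activator. Simply adding galactose is less clean, because it supplies a fermentable carbon source that could mask a respiratory defect. Whichever you choose, confirm that Dbp1 protein is made in the glycerol cultures at no less than roughly its normal level.

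The repeated test would then be informative. Restored growth would show that loss of Dbp1 causes the defect. Continued slow growth despite expression of functional protein would point to something else in the deletion strain, such as an effect of the resistance cassette on a neighbouring gene, a secondary mutation or damaged mitochondrial DNA. The neighbour deserves particular attention, since DBP1 lies beside MRP51, which encodes a mitochondrial ribosomal protein needed for growth on glycerol. You could test that by adding back MRP51 in a strain with intact mitochondrial DNA, and by checking whether a markerless early stop mutation in DBP1 grows normally.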